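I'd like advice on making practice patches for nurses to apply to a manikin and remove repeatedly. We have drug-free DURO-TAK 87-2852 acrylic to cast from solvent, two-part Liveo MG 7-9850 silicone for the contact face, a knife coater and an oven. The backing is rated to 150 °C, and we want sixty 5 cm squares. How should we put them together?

Most people would ask about heat damage, but your backing's rating leaves ample margin. I would look instead at the buried join that every removal will strain. Layers that stay together while being made can part under the conditions of use. Cultured intestinal glands, for instance, sit securely in their dish until washed in magnesium-free buffer, probably because their adhesion proteins need that ion.

Your vulnerable layer is the silicone. Cured separately and laminated, it can end up on the manikin, ruining the patch.

Cure it on the acrylic itself, where the liquid probably anchors before it sets. First dry the acrylic to below 1% residual solvent, trying 80 °C for an hour. Spread degassed 1:1 silicone on the cooled sheet at 15–20 mg/cm², as 10 is marginal for curing, and give it ten minutes at 100 °C. Peel trial squares from the manikin several times, and recheck dryness, coat weight and cure if they leave residue.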